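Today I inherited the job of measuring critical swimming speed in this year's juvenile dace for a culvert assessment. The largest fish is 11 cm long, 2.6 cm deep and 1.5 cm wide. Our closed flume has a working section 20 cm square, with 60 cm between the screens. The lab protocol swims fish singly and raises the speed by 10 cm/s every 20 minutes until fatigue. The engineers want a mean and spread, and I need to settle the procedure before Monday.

Could the flume itself hold these fish back? That happens when a body takes up an appreciable share of the section. Water speeds up around it and the tail stroke is restrained, so that near the conventional 10% limit a result can be low by a fifth or more, even with room for the tail. For absolute values I would want blockage down near 2%, with at least four body lengths between the screens.

My largest dace has a cross-section of π × 2.6 × 1.5 / 4, or about 3.1 cm². The section is 400 cm², so blockage is under 0.8%. The length is about five and a half body lengths. These fish have ample room, and I will use the flume and protocol as they are.

1. I will calibrate water speed against motor setting in the working section, covering the whole range I expect to use.
2. I will fast all fish for the same period and test them at their holding temperature in well-aerated water.
3. Each fish will get the same settling time in a gentle current before the 10 cm/s steps begin.
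4. I will stop when it rests against the rear screen and meets the lab's fatigue criterion, noting how long it lasted in that step. Then I will measure it and move it to a recovery tank.
5. I will calculate critical speed as U + (t / 20) × 10, where U is the last completed speed in cm/s and t is the minutes swum in the unfinished step. A fish that completed 60 cm/s and lasted another 8 minutes would score 64 cm/s.
6. I will report the mean, standard deviation and number of fish, along with body sizes, temperature, step settings and section dimensions.

A solid-blocking correction would be negligible, so the calibrated speeds can stand. I will book the flume for Monday.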